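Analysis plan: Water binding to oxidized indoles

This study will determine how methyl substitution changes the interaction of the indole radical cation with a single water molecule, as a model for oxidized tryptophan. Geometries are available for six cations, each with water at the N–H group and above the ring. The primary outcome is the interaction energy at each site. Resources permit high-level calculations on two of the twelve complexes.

Primary calculation. We will report HFLD energies, defined as the counterpoise-corrected unrestricted Hartree–Fock (UHF) interaction energy plus London dispersion computed with quasi-restricted orbitals (QROs). QRO reference energies will not enter this estimate. Although using one determinant would seem more consistent, only dispersion needs the restriction, and imposing it on the reference energy tends to reduce accuracy for this class of complex. MP2 performance will play no part in the selection, because it can rank references in the opposite order.

Numerical settings. We will apply TightPNO, TCutPNO = 10⁻⁸ and aug-cc-pVTZ/aug-cc-pVQZ extrapolation, since cheaper settings blur differences between sites.

Conditional analysis. We will record ⟨S²⟩ for all cations and complexes. An excess over 0.75 of more than about 0.2 will prompt additional QRO and restricted open-shell totals. Because this trigger is uncalibrated, it will not automatically replace the UHF result.

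Validation. One complex per site will undergo DLPNO-CCSD(T) with local energy decomposition, with priority given to disagreements between references. Sites showing large nondispersive correlation will require that method throughout.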